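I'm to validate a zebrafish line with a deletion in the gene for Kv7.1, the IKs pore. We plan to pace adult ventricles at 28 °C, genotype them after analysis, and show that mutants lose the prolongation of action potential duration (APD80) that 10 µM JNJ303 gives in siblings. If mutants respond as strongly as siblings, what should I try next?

This validation treats sensitivity to a drug as proof that its target is present. But a drug that touches something else feeding the same measurement can keep working with the target gone. Catalase, added to honey to destroy peroxide, also weakens the antibacterial action of methylglyoxal, so a response to catalase needn't mean that honey's peroxide was responsible.

My mutants could likewise appear to retain IKs, and I might discard a good line. In fact, I should expect the disappointing result. JNJ303 barely blocks zebrafish Kv7.1/KCNE1, with an IC50 above 100 µM, and its roughly 16% prolongation is probably off-target.

So I'll change the probe before making another allele. Chromanol 293B does block the fish channel, and I'll use it at 100 µM with time-matched controls. In siblings, I'll confirm that it lengthens late repolarization, APD80 − APD25. Then I'll block IKr with 10 µM E4031 for 30 minutes and add chromanol on top, expecting prolongation to grow from about 10% to 20%. JNJ303 detectably shows neither sign. A true null should lose these chromanol responses, and that is the comparison I'll run.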